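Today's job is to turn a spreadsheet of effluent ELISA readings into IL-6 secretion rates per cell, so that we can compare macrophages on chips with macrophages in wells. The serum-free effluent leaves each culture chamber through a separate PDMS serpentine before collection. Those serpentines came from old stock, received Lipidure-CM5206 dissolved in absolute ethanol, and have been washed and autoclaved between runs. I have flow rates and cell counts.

Every sample crossed silicone whose only protection was deposited from alcohol. Such a surface may adsorb protein as though it had never been coated. My calculation, concentration times flow divided by cell number, would then mistake loss on the walls for weaker secretion.

First I will send a known, comparable IL-6 concentration through a cell-free serpentine and see what emerges. Poor recovery means collecting again, since losses can change as walls fill and one correction factor may mislead.

For new collections, the important change is the solvent. I need 0.5 wt% polymer, about 36 mg in 0.5 mL ethanol and 4.5 mL chloroform. Chloroform presumably lodges the chains in the PDMS by swelling it, and this blocking tolerates ethanol washes and sterilising heat. I will use the hood and glass/PTFE fittings, find a short exposure that a spare tolerates, then fill, drain, dry to stable weight and shape, sterilise and rinse.

I only know this works for albumin, so IL-6 recovery needs rechecking after our autoclave cycle before I compare rates.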